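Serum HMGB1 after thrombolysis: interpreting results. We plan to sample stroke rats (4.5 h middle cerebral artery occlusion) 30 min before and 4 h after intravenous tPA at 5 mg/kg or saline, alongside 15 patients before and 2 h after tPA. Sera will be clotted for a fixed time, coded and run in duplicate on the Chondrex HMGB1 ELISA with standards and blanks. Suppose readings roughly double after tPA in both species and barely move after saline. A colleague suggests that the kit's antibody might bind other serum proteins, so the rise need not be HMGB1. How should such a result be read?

A sandwich ELISA produces signal when a molecule is held by the capture antibody and also recognised by the detection antibody, which excludes most unrelated serum proteins. Any steady nonspecific background appears in both samples from the same subject, so it would shrink a fold change. Fixed clotting times also keep HMGB1 release in the tube comparable between samples.

For cross-reactivity to explain a doubling, another protein would have to bind both antibodies, rise within hours of tPA in both species, and stay flat in rats given the same stroke and saline. Nothing here points to such a protein, whereas HMGB1 is abundant in cells and readily released from injured and reperfused tissue.

The result should be read as a roughly twofold rise in serum HMGB1 after thrombolysis. In rats, the saline comparison attributes the rise to tPA treatment rather than to surgery or the evolving stroke alone. The patients show a matching rise, which supports its clinical relevance, although the causal evidence comes from the controlled rat experiment.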